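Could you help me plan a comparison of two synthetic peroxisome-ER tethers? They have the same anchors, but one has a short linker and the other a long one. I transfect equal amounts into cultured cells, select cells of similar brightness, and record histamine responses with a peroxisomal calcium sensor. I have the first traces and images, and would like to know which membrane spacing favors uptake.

You are selecting on whole-cell brightness, which does not tell you how much tether reaches peroxisomes. A linker can alter both targeting and organelle position. Your cells also retain the native tether ACBD5, so two constructs may both boost uptake yet differ in their ability to rescue it.

1. Test each tether and a non-bridging control under both control and ACBD5 siRNA. Give siRNA 72 hours and plasmids 24 hours before imaging.
2. Confirm depletion by immunoblot and by faster peroxisome movement before stimulation.
3. Match cells on peroxisomal tether signal, and record peroxisome distance from the nucleus.
4. Add 100 µM histamine in calcium-free buffer. Report baseline, peak and rise, then repeat with a cytosolic sensor.
5. Test the tether-by-depletion interaction across independent transfections, checking whether it persists at similar targeting and position.

Run a pilot, because the evidence is thin and the matching is untested. Report a construct effect unless electron microscopy shows different gaps while targeting, position, contact extent and cytosolic responses are comparable.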